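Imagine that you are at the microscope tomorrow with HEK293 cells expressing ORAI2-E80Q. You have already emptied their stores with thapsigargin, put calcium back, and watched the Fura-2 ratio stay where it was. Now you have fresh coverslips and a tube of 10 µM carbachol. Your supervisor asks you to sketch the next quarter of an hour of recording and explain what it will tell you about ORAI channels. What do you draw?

Many of you will draw a couple of spikes and then silence. That is a good sketch for cells lacking all three ORAI proteins. For your mutant, allow for continued spiking, perhaps slower or in fewer cells. We think the stores get topped up by an influx too faint for the dye to reveal. I say "think" because that influx is deduced, and the evidence comes from short carbachol recordings in this cell line. Even one mutant can behave in two ways. ORAI1-E106Q can let HEK293 cells carry on, yet it nearly silences HSG salivary cells.

So how will you know whether you have shut the door? You put a true zero into the carbachol experiment. If you remember one thing today, remember that. Take controls, mutant cells, and either triple knockouts or cells blocked with gadolinium, and record them side by side in 2 mM calcium. Tune the carbachol so most controls oscillate. If you bring a second mutant, match its expression.

Now give your mutant cells 5 µM gadolinium. Do the spikes stop? Then calcium was probably getting in all along. The triple knockouts should have nothing further to lose. When the agonist recording ends, add thapsigargin, so you can set each cell's maximal entry against its spiking.

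Then sort your traces. Repeated spikes that return to baseline are oscillations. Five minutes at or above a quarter of the initial peak is a plateau. One spike or none is a nonresponse. Give me all three fractions per coverslip, plus the oscillators' frequency, because cutting entry can turn plateau cells into extra oscillators.

If cells peter out, try again with 1 mM gadolinium, which keeps calcium from entering or leaving. If the rhythm returns, release and reuptake are sound. Finally, if you care about NFAT, measure it, because a spiking cell may never send it to the nucleus.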